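A single DNA break can still attract the protein SIRT1 after most of the cell's supply has been eliminated, possibly because one site needs so few molecules. Repair carries on, and the protein looks dispensable although the break never went without it.

Brain tracing has a similar weakness. A receptor meant to admit tracer only to chosen neurons is also made by their neighbours, apparently in traces too faint to stain. Those cells light up and are counted as connections. In both cases, something declared absent has merely been reduced.

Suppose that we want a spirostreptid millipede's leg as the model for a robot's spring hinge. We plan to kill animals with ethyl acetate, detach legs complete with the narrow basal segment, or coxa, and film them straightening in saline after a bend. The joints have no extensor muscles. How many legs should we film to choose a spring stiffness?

Any number assumes that detachment abolishes fluid pressure, and a remainder would bias every replicate alike. Like the depletion of SIRT1, detachment removes the general supply but may spare the local one. The narrow coxa appears to trap hemolymph, the animal's blood, which bending then pressurizes. Its push would be counted as elasticity, as stray neurons are counted as connections, and we would copy a spring that is scarcely there.

Before replicating, film a few legs whole, then without the coxa, then as single joints with both adjoining segments cut open at mid-length. Expect extension to slow from a fraction of a second to several seconds, and then to stop, because it is probably mainly hydraulic. For a spring worth copying, use isolated stone centipede joints, which snap open until their ventral membrane is cut.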